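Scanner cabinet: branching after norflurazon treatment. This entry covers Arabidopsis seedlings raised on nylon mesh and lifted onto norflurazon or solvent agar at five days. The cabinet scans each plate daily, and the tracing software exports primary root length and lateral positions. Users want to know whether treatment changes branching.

Most users start with whole-root totals, but phytoene desaturase inhibitors can add laterals on older root while suppressing them on new growth, leaving totals unchanged.

1. Save each tip's coordinates at transfer, because they separate the opposing responses.
2. Export counts and lengths on both sides daily, because new growth alone misses the induction.
3. Compare each side with its solvent counterpart around days three to four. Extra laterals on older root cannot be a length artefact.
4. Confirm that window from your scans, because it comes from fluridone under one set of conditions.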